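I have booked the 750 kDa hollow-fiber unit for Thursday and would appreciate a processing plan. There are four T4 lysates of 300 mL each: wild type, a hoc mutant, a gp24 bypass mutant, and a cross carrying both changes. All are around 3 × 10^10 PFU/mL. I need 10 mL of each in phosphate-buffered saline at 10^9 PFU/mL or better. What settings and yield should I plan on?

Take the cross off Thursday's schedule. Heads lacking both gp24 and Hoc can lose infectivity in hollow fiber even at low pressure. The cutoff tells you that the particles stay behind the membrane, but says nothing about their survival, and neither single mutant can vouch for the combination.

Equilibrate a Sepharose 4B column in your final buffer, load a few percent of the bed volume, and elute by gravity. Collect the void-volume peak, repeating until you have enough. Your starting titer is thirty times your target, so you can afford severalfold dilution and will probably need no concentration. Keep the pool cool and near neutral pH, and titer it before use.

Spend Thursday piloting portions of the single mutants beside wild type at your usual settings, with an unpumped sample of each in final buffer. Multiply titer by volume before and after, then divide the output total by the input total. Scale up only after repeat runs deliver enough. The evidence is sparse, so I cannot give you a safe pressure or a common yield.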